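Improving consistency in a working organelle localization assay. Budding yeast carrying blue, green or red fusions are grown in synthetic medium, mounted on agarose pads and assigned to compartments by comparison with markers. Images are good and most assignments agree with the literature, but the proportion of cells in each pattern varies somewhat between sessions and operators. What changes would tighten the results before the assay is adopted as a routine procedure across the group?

Standardize culture state and scoring first, as these are the likeliest sources. To see which matters more, have everyone score the same blinded images. Disagreement points to scoring, while agreement points to preparation or imaging.

1. Write category definitions with example images, include an ambiguous class, and score blind.
2. Harvest at an OD600 of 0.4 to 0.6 after at least two doublings, using the same medium recipe and temperature.
3. Make pads in growth medium and image within 10 minutes, because starvation moves proteins.
4. Save acquisition presets and choose fields in brightfield.
5. Count about 200 cells from each of three independent cultures.
6. Include a reference strain every session, with an agreed acceptable range.
7. If your blue tag is mTagBFP2, score plasma membrane rings separately, since it can produce spurious ones in some sessions. Accept them only if a matching GFP fusion agrees on three separate days.

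With 200 cells, sampling alone gives up to about seven percentage points either way, so don't chase smaller differences.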